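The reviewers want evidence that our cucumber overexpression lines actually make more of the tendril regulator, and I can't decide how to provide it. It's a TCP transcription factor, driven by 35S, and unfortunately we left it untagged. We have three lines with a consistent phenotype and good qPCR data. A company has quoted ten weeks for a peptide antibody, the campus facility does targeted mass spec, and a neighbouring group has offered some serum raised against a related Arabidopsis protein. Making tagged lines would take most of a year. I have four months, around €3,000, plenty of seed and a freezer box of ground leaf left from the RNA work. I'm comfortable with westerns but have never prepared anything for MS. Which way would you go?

I'd go with targeted mass spectrometry. It can distinguish your TCP from its relatives and leaves time for a second attempt, whereas a peptide antibody could take ten weeks and still fail. Don't rely on the leaf powder alone, though. Even under 35S, a transcription factor can be degraded in leaves yet accumulate where its native gene is most active, so compare tissues first.

1. Take the sequence to the facility this week. Ask for a quote for parallel reaction monitoring of two or three unique peptides, including sample preparation, which many facilities handle.

2. Sow all three lines and wild type now, with spares for dissection.

3. Pilot your strongest line against wild type using shoot tips with emerging tendrils. Include the leaf powder, provided it stayed frozen and contains no RNA reagent. About 100 to 200 mg each is a reasonable start.

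4. If detection is weak, as is common for transcription factors, enrich nuclei from fresh tips or submit a gel slice around the expected size. To check for proteasomal turnover, give living tips 50 µM MG132 or DMSO alone for four hours before extraction.

5. Measure three or four biological replicates per genotype, using whichever tissue worked at a matched stage, with heavy labelled peptide standards, ordered early because delivery takes weeks. If wild type is undetectable, report that without a fold change.

Meanwhile, the free serum deserves one western on both tissues if its antigen is well conserved. Trust it only if it recognises your cucumber protein expressed in E. coli or Nicotiana benthamiana, which also makes a useful MS control.

If neither works by week ten, measure likely target genes and present those alongside your three consistent lines, describing them as overexpressing the transcript.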